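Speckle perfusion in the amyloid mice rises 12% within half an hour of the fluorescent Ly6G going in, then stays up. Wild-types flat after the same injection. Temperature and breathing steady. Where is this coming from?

Most likely it's the antibody itself, and the rise is real. In amyloid mice, neutrophils plug a small percentage of cortical capillaries, and anti-Ly6G releases those stalls within minutes, probably by weakening neutrophil adhesion. Wild-types have few stalls to release, so they stay flat. This happens at treatment doses of about 4 mg/kg, but it doesn't require depletion, so even a labelling dose near 0.1 mg/kg can raise flow. The evidence at low doses is mixed, so confirm it at yours.

Less likely is a response to something else in the injection, such as azide, endotoxin or the volume, to which diseased vessels might react differently. A slow, genotype-dependent drift under anaesthesia is also possible, since steady breathing doesn't guarantee steady CO2 or blood pressure. The fluorophore shouldn't affect a near-infrared speckle signal, and the flat wild-types argue against an optical artefact.

The quickest test is within the same session, in three or four amyloid mice that haven't had the antibody. Record a stable 20 minute baseline, inject an isotype control (rat IgG2a for clone 1A8) matched for dose, fluorophore, buffer and volume, and record for 30 minutes. Then give the anti-Ly6G. A rise only after the second injection points to Ly6G binding. If the isotype does it too, switch to an azide-free, low-endotoxin preparation and run a session without injections to check for drift. To confirm the mechanism, count stalls by two-photon with dextran before and after dosing.

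If you only wanted a label, collect all flow and stall measurements first and give the antibody last, or use rhodamine 6G with Hoechst to pick out nucleated cells. Don't rely on a lower dose unless you've shown that it leaves perfusion unchanged in the amyloid mice themselves.

Treat your existing post-injection values as treated measurements, which probably understate the amyloid deficit even though both groups had the same injection. Baselines from first exposures remain usable, so report the deficit from those. Sessions in the following week or so may not be usable, because the effect and any neutrophil depletion can last for days.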